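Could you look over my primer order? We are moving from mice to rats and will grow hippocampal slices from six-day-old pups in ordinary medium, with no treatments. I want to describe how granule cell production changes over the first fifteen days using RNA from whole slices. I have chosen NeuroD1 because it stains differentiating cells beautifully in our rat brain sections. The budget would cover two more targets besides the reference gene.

Make DCX your main target and spend the remaining slot on Hes5, which reflects the Notch signaling that maintains stem cells. Good staining in brain sections does not validate a bulk culture assay. Cultured mouse slices can lose roughly nine tenths of their granule cell production with hardly any change in NeuroD1 mRNA, whereas DCX and Hes5 drop to around half within three days and later to 20–30%. Rats may differ, so build in a check.

1. Freeze your baseline on the day of slicing, then harvest on days 1, 3, 7 and 15, using four to six slices per pool.
2. Subtract reference Ct from target Ct to obtain ΔCt. Plot 100 × 2^−(ΔCt − mean day 0 ΔCt), and label it as expression, because it is not a production rate.
3. Expose parallel rat slices to BrdU for 48 hours beginning on day 0 or day 7. Fix each set 14 days after washout and count BrdU/Prox1 cells per dentate area.
4. Drop any transcript that holds steady while those counts decline.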